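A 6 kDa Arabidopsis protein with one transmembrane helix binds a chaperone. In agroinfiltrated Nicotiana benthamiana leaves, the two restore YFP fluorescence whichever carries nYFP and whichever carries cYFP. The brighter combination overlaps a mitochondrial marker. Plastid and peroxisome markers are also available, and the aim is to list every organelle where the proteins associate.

Start from what makes an organelle fluoresce. Both fusions must arrive, bind, and let YFP assemble. Darkness can therefore mean failed delivery, even where the native proteins interact.

Delivery depends on exposed targeting signals. On a 6 kDa protein, a 9 or 18 kDa fragment may block one route while sparing another, and size does not reliably predict which. Since the surviving route still produces light, brightness cannot establish completeness.

It follows that each combination needs its own map. Two combinations times three markers gives six mixes, plus negative and single-fluorophore controls. Score them separately over three experiments.

Exposure also depends on where the fragment sits, so repeat with the small protein tagged at its other end. Abundance can alter sorting too, so begin at a total OD600 of 0.3, observe after three days, and vary the dose.

Report every map, and check disputed sites with antibodies against untagged protein. This reasoning shows that an organelle can be missed. How often is unknown, so the comparison must be made for this pair.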